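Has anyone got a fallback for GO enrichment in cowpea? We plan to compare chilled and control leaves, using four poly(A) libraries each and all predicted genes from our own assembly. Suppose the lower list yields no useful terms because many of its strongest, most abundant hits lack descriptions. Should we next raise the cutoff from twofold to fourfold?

Best answer: You would be filtering entries whose identity nobody has checked. Automated catalogues can enter pieces of one repeated object many times. These rise and fall together, and when their shared change is large, tougher thresholds only concentrate them.

Your unnamed hits might all be collecting leftover ribosomal RNA. Less of it in the chilled libraries would send you chasing apparently novel cold-repressed genes.

Soybean's Wm82.a2 has dozens of ribosomal DNA segments labelled as genes, which can survive routine filtering in one direction, perhaps because carryover differs. Whether your assembly does needs checking. Run barrnap and intersect its predictions with your gene coordinates, including organellar-type matches. If models overlap, compare rRNA fractions between treatments, remove those models, then normalize and test again. Count them separately in each direction, and rerun enrichment at your original cutoff.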